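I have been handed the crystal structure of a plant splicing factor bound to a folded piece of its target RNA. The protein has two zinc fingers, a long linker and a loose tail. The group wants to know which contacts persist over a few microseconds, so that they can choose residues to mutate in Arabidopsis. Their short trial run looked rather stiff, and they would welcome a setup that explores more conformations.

Cheap polarizable O3P water is tempting, since fixed charges overstabilize electrostatic contacts. With ff19SB/OL3, though, it can disorganize the protein within hundreds of nanoseconds, and I could mistake that for exploration. I will use fixed-charge water. Even OPC can disrupt interfaces and intricate RNA folds over microseconds, so I need two setups.

First I will mark the linker, tail, zinc sites and RNA tertiary contacts as vulnerable. Then I will build ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, each with matching ion parameters, at least 10 Å padding and 0.15 M salt. I will bond the zincs, which can escape even in OPC.

After minimizing, I will equilibrate with restraints on all solute atoms, then heavy atoms, then the backbone, then nothing. Each setup gets about four 500 ns replicas before extension. For OPC, I can use NPT at 310 K with 4 fs steps and hydrogen mass repartitioning. Above all, I must follow interface and tertiary contacts to the last frame, because losses can begin after 500 ns.

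I will calculate protein and RNA RMSD separately, since normal RNA can hide a failing protein. A broad protein distribution around 7 Å would worry me, whereas a narrow, shifted one may be relaxation. Residue fluctuations, zinc distances, principal component loadings and the frames themselves will show whether extra motion is just unraveling.

I will count interface hydrogen bonds both strictly (under 3.0 Å, over 135°) and loosely (under 3.5 Å, over 120°), comparing like with like. Fewer bonds alone will not condemn a model.

For more conformations, I can try enhanced sampling with fixed charges. AMOEBA is an option if polarization proves essential, but it is roughly 75 times slower and can also destabilize loops.

The evidence against either water is limited, and stability does not prove accuracy. I will recommend mutating contacts that persist in both setups.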